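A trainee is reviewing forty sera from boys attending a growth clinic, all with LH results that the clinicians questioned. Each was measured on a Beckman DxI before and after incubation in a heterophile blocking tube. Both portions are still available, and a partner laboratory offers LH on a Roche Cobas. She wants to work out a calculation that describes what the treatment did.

A quick average, labeled "interference removed," would misstate both the direction and the shape of the effect. Consider how the readings arise.

Write untreated Beckman LH as U = bL + I, where L is the true concentration, b is the calibration factor, and I is patient interference. Ideal blocking removes I. However, the blocker's mouse antibodies probably interact with this assay's anti-mouse particles, so the treated reading is T = bL + J + A. Here J is remaining interference and A is added signal.

A is negligible in most sera, but in a substantial minority it multiplies the reading roughly 2- to 40-fold. No common correction factor can therefore exist.

Since T − U mixes A with interference removal, you need Roche, where treatment changes little. Measure both portions there, and plot individual T/U ratios logarithmically for each platform. Two readings differ by chance up to about 1.96 × √2, or 2.8, times the replicate coefficient of variation. Larger rises confined to Beckman suggest A and are unreportable.

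The mechanism remains unproven, so check for A in several interference-free sera.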